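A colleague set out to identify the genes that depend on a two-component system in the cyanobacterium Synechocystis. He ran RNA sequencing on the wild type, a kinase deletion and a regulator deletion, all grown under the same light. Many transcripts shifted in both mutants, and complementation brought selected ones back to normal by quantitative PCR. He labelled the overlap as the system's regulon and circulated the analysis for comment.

The overlap may overstate the regulon, because he never sampled cells lacking both proteins. Stray phosphorylation by the remaining kinase, or unchecked activity of the remaining regulator, could disturb many of the same transcripts. Those transcripts might be entirely normal once both proteins are gone. His complementation cannot resolve this, as replacing the lost protein also gives the other its partner back.

I recommend making a clean, unmarked double deletion and sequencing it in one batch with the wild type and both singles, using independent cultures. He should define the candidate regulon from the double versus the wild type, then confirm that restoring both genes reverses those changes. Shifts confined to the singles belong in a separate table of possible side effects. A transcript should be called unaffected only when its confidence interval excludes a meaningful change.

There is too little evidence to predict whether his list will shrink. If it does, he should inspect expression of the remaining partner and neighbouring genes, since overexpression or a construction artefact could also account for the extra changes.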